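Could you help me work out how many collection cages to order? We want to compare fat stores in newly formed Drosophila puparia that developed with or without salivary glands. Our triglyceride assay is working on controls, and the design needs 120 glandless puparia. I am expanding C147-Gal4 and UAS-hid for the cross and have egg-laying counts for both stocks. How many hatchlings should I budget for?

Change the driver before ordering cages. C147 with hid leaves no larvae alive, and the same goes for AB1, T155 and 34B. They probably express in essential organs, so extra cages are unlikely to help.

Get a GawB-derived hsp70-Gal4 stock and never heat-shock it. Its resting activity in the glands removes them while permitting pupariation. Check each instar for gland-only expression using UAS-nuclear-GFP, then cross to UAS-hid with that reporter. Glands should disappear while remaining obvious in GFP-only controls.

Rear both groups at 25°C, always under 30°C to avoid body-wide induction. Give both fresh, moist paste of roughly half dry yeast and half water, since glandless larvae need soft food and diet affects fat stores.

There is no established survival rate, so run a pilot and calculate p as puparia divided by hatchlings. Budget at least 120/p hatchlings, using the lower confidence limit. If that limit were 0.25, you would need 480. Divide by the pilot's hatchling yield per cage to size your order, and note any delay when scheduling collections.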